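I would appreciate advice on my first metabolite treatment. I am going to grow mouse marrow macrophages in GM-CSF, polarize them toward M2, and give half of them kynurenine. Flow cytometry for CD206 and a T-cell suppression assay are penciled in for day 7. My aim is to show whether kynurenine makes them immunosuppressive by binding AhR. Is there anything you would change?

These macrophages must metabolize kynurenine before it makes them suppressive, and the response appears around days 9–10, probably through quinolinate. Your schedule would largely miss it, and crediting AhR would skip that required step. Set up vehicle, 20 µM kynurenine and 20 µM quinolinate, each with and without the KMO inhibitor UPF648. Confirm that the cells stay healthy and that inhibition lowers quinolinate in kynurenine-treated medium. A blunted kynurenine response beside an intact quinolinate response demonstrates the need for conversion. Keep day 7, add day 10, and defer the receptor experiments.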